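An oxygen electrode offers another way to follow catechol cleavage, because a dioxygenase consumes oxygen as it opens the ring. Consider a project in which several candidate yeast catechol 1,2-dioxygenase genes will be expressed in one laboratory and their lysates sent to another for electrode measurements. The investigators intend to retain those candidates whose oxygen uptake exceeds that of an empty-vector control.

The most important choice is where to break the cells. Lysates ordinarily travel frozen and with protease inhibitors, but no detector can register activity that has already been lost. For His-tagged Acdo1p produced in its native Blastobotrys raffinosifermentans, cOmplete EDTA-free can leave less than a tenth of the activity, and liquid nitrogen leaves none. Chilled shipping is a poor substitute, as a day at 4°C roughly halves the lysate's activity. Related candidates deserve the same care until their tolerance has been checked, even if a cryoprotectant is used.

Send live strains and grow them near the instrument. Calibrate the electrode first, then lyse fresh cells cold, near pH 7.5, without cocktail or EDTA. Measure at once in air-saturated 50 mM Tris-HCl, pH 7.5, with 0.5 mM catechol at 20-25°C, excluding nickel, zinc and polyethylene glycols. Subtract empty-vector uptake and include an active control, bearing in mind that one from another species cannot establish that the buffer is safe.

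Keep every candidate on the list until it has been measured fresh in this way.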